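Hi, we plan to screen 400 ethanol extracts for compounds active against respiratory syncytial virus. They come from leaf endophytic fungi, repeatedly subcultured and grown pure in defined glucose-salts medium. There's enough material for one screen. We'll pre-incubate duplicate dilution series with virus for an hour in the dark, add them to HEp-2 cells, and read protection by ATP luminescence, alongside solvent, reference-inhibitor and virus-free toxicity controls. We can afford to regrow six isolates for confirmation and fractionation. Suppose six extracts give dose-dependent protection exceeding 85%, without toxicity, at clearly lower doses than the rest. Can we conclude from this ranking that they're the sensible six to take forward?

For these six to be sensible choices, I need the protection to be real, to come from something the fungus makes, and to be worth fractionating.

My strongest case against them would be a potent nuisance compound dominating the ranking. Leaf material can carry tannins and chlorophyll breakdown products, and the latter destroy enveloped viruses in light at very low doses. But repeated subculture removes plant carryover, fungi make no chlorophyll, and glucose-salts medium supplies no plant ingredients. Some fungi make their own photosensitizers, such as perylenequinones, but the dark pre-incubation removes their main opportunity to act.

Fungal fatty acids or surfactants could damage the envelope without light. Ordinary fatty acids, though, are widespread and only modestly potent, so I would expect them to produce a broad background more readily than six clear outliers. An unusually potent compound that inactivates virions while sparing cells would still meet the stated aim of activity against RSV. Its mechanism is a question for the follow-up.

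Could the signal be false? Luciferase inhibition would lower the reading, while increased ATP or growth would show in the virus-free wells, as would appreciable toxicity. The solvent controls cover ethanol, and the reference inhibitor shows what real rescue looks like. A well that missed its virus would not generate duplicate dose-response curves.

Crude potency mixes abundance with intrinsic activity, so I might miss an excellent trace compound, but nothing here tells me which weaker extract would contain it. Some of the six could also share a metabolite. That would reduce the variety recovered, but replacing them means accepting clearly weaker starting material, and a second producer is useful when production can falter on regrowth.

The remaining risks look to me like the ordinary ones that confirmation and fractionation exist to resolve. I would take these six forward as planned.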